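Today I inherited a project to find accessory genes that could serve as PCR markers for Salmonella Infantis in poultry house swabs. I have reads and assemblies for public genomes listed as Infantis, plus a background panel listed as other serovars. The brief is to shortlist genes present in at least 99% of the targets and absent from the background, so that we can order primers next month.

Retype both panels locally before counting any genes. I am putting that first because a 99% cutoff leaves almost no room for outsiders. If a few percent of my targets belong to a related serovar, an excellent marker could fail precisely because it is specific. True Infantis filed in the background could eliminate it too.

Database predictions can differ from a fresh run of the same software, although I do not know how often for Infantis. I will therefore run SeqSero2, SISTR and bettercallsal, set aside samples with multiple serovars and quality warnings, and look for conflicts that repeatedly name one alternative.

For each such group, I will add confirmed references and undisputed Infantis, then build a fliC or fljB tree for an H conflict, or an rfb tree for an O conflict. I will also cluster cgMLST profiles and gene content separately. A group changes panels when my calls, the tree and the clustering agree. A cgMLST label saying Infantis gets no veto, since it merely identifies the closest reference.

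Anything distinguished only by overall similarity remains unresolved, and I will generate the shortlist with and without it.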